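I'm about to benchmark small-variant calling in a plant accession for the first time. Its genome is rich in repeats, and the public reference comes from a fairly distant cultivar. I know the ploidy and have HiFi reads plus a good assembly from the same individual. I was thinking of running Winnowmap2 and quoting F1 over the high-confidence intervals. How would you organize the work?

Make minimap2 your first choice. Although Winnowmap2 is designed for repeats and does equally well in diploid humans, its small-variant F1 is lower in plants scored against minimap2-built truth. That ordering may differ for your accession, so carry both through the test below.

Your biggest risk is reads from sequence that has no one-to-one partner in the reference. Even with minimap2, they can align within your intervals and support false variants. An F1 score alone won't reveal that, so work as follows.

1. Create the truth set from your assembly with dipcall. Choose asm5, or asm20 if the divergence is potato-like, and keep the one-to-one regions. For a diploid, have Merfin verify the variants against read k-mers.
2. Align your real reads using minimap2 with pbmm2 parameters.
3. Give GATK HaplotypeCaller the actual ploidy. Remove calls with quality by depth below 2, raising that cutoff to 5 for single-base indels.
4. Assess SNVs and indels separately in RTG vcfeval. Quote precision P and recall R beside F1 = 2PR/(P+R).
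5. Simulate reads from your assembly at around 10-fold and 30-fold. Use PBSim3 with ten passes and templates averaging 12 kb, then run ccs.
6. Build a second read set, admitting a read only if over half its bases came from one-to-one regions. This is the crucial step, and it must use the read's source coordinates in your assembly.
7. Map both sets against the full reference with each aligner, call as before, and score a single chromosome. Watch precision, and expect the filtered reads to fall short of normal diploid recall.

Restored precision identifies mismapping. Stricter masks or a nearer reference are then worth trying first, though neither has been tested, so score the result again. Without recovery, turn to the truth set, dosage errors and indel artifacts. Should one aligner still lead after filtering, inspect its settings and whether the truth favors it before committing.

If you can't run the simulation, stay with minimap2 and flag SNV clusters beside large presence/absence variants as suspect, even when their reads have mapping quality 60.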